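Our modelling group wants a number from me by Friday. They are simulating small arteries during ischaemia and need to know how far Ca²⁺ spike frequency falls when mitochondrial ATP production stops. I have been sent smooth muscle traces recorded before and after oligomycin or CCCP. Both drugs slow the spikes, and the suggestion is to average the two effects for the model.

That average could build the wrong cause into every simulation. Oligomycin backs electrons up in the respiratory chain, and the resulting reactive oxygen species (ROS) can quiet oscillations. CCCP may quiet them by depolarizing mitochondria. The true ATP term could be much smaller than either effect, so Friday's number must be labelled provisional while I do the following.

1. Above all, I will find out how much inhibition survives a mitochondrial antioxidant. I will record arteries before and after vehicle, oligomycin (1 µM, 20 minutes) or CCCP (1 µM), with 10 µM MitoTEMPO present or absent.
2. To extract spike frequency and height, I will divide each F/F₀ trace by its asymmetric least squares baseline. I will also track the plateau, whose stability would argue against lost influx.
3. I will compute 1 − after/before per animal and compare unpaired groups with and without MitoTEMPO by Welch's test.
4. Because superoxide probes can overlook the rise, I will also assay total ROS, with pyocyanin and N-acetylcysteine as positive and negative controls.
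5. I will use TMRE to verify that depolarization is confined to CCCP and, if possible, photorelease IP₃ to see whether the drugs affect release differently.

Relief of oligomycin's effect alone would call for separate ROS and membrane potential terms. Relief of both might mean one shared ROS term. Whatever remains is only a candidate ATP effect until I show that the ROS rise was blocked and ATP fell. If fresh arteries ignore oligomycin, adding CCCP on top will test whether CCCP depends on ATP consumption by the reversed synthase.

Reports of the oxidative effect conflict, and its support comes from opened vessels at room temperature. ATP may matter more in the warm, pressurized arteries being simulated, so I will measure rescue under those conditions.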